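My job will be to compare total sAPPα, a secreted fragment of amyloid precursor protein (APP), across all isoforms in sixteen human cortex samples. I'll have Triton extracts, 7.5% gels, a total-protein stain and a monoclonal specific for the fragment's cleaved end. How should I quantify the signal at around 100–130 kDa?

Uneven loading is the usual concern, and the stain lets me correct for it.

I'd be pooling a size range in an extract full of related proteins. That inflates a result when unwanted relatives both migrate there and give signal. It happens with antibodies to APP's Kunitz domain, which also detect full-length APP and can show an unidentified band near 100 kDa.

My antibody, though, needs the end created by α-cleavage. Uncleaved APP lacks that end, and the unidentified band isn't recognised. The upper and lower sAPPα bands come from different isoforms, and I want them all.

So I'll measure in the ordinary way: stay within the linear range, subtract local background, add the sAPPα bands together and normalise to total protein.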